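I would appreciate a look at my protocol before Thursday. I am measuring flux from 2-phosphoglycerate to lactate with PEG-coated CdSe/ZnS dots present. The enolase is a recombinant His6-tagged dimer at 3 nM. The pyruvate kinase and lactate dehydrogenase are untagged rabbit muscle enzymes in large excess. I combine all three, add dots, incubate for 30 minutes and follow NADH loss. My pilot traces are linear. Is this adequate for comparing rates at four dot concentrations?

Combining enzymes before adding particles is the usual preparation, and it can cost flux when several His6-tagged enzymes cross-link the particles into shared clusters. Arrival order then probably determines their neighbors, which favors adding them in reaction sequence, 10 minutes apart. Even there, findings are inconsistent, and you would check the gain against a premix.

In your assay, only enolase has a tag. The other two enzymes work from solution, in excess, so there is no sequence of bound partners to arrange. Keep your protocol.

1. Make one enzyme mixture and divide it among the four dot concentrations and a dot-free control, in triplicate.
2. Incubate every sample for the same 30 minutes.
3. Start with 2-phosphoglycerate, ADP and NADH in buffer containing magnesium and potassium.
4. Fit the linear decline at 340 nm and subtract the slope of a matching blank without substrate.
5. Double both coupling enzymes in the fastest condition and confirm that the rate stays the same.

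If it does, report the slopes as enolase activity at each dot concentration.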